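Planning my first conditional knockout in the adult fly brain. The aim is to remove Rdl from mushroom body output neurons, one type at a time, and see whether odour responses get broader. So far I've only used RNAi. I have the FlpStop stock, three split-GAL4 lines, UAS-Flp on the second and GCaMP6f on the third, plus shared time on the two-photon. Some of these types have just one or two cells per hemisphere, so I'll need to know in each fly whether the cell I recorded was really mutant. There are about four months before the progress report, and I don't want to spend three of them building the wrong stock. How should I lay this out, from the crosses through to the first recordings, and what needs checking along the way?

Aim for the non-disrupting FlpStop allele over an Rdl null. The cassette's tdTomato reports inversion, so with only one copy to flip, red identifies a mutant cell. In homozygotes, a red cell could retain a working copy.

Check insertion sites first. Rdl is on the third, close to attP2, where most split-GAL4 DBDs sit. Assuming that arrangement, recombine the null with each DBD, allowing a few hundred progeny because recombinants will be rare. Meanwhile, recombine FlpStop with GCaMP6f, and confirm everything by PCR. Then cross UAS-Flp; FlpStop, GCaMP6f/TM6B to AD; null, DBD/TM6B and record non-Tubby offspring. Budget ten to twelve weeks, prioritising one driver.

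This week, start combining UAS-Flp with FlpStop to test each driver for flipping. Also check that FlpStop over the null is viable, and that a germline-inverted allele fails to complement it. Look at pupae too, since early flipping means developmental loss, and GAL80ts won't suppress the usual p65 split drivers.

Record at a fixed age, around seven to ten days to allow receptor turnover, and take a red and green stack of every recorded cell. Compare with flies lacking Flp and with FlpStop over wild type. Tomato doesn't prove the protein has gone, so check for reduced GABA responses. Pilot your odour panel with Rdl RNAi while the stocks build, which also gives you fallback data.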